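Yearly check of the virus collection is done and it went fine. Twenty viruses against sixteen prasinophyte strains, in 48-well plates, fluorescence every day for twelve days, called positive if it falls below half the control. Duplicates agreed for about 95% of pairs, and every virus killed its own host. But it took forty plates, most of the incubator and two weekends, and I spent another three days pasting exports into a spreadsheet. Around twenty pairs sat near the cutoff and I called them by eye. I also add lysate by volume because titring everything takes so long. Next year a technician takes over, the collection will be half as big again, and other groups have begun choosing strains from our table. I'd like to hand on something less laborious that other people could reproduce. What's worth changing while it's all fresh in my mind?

The assay is repeatable, so I'd keep it and automate the analysis first, then shrink the workload.

1. Write a script that reads raw exports and a plate map, subtracts blanks, plots curves and makes the calls. Test it on this year's data.

2. Replace calls by eye with a rule, such as positive below 0.4 of control on two consecutive reads, negative if always above 0.6, and otherwise intermediate. Retest intermediates and disagreeing duplicates with a dilution series.

3. Reanalyse your data using only Monday, Wednesday and Friday reads. If the calls hold, drop weekends.

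4. Move to 96-well plates with 200 µl cultures and a multichannel pipette, filling edge wells with medium. Compare a few strains in both formats first, and keep 48-well plates for poor growers.

5. Standardise starting cell density and lysate age. Adding by volume is fine for screening, but run a short tenfold series on each virus's own host to catch weak stocks that could give false negatives.

6. Add spot tests. Ostreococcus strains that survive a virus in liquid can clear in agarose, occasionally the reverse, which duplicates and own-host controls won't reveal. Other genera may differ, so check every strain that forms a lawn in 0.15% agarose. Spot 3 µl of each lysate in duplicate, read at seven days and dilute to single plaques where results disagree.

7. Each year, test every virus on its own host, all new pairs and a rotating third of the rest.

8. Publish a dated table with the ratios, doses and protocol, noting that it measures growth suppression rather than proven replication. List liquid and agarose results separately, labelling negatives "no lysis detected".

Have the technician run a few plates from your written protocol before you hand over, which will expose whatever you left out.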